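When you test whether a dispersal compound needs metabolically active cells, you might expect a preservative dose of sodium azide, about 0.02–0.2%, to shut a biofilm down. An established *Salmonella* biofilm takes far more. Fully suppressing its luminescence, a proxy for metabolism, takes about 6% (w/v) azide for 2 hours. The signal then stays low for at least 4 more hours in azide with compound present, and azide alone does not reduce biomass over those 6 hours.

After this pretreatment, the antibiofilm compounds JG-1 and M4, at 80 µM, remove no biomass over 2–4 hours while azide remains. With azide removed, both disperse the biofilm progressively. The likely reason is that azide arrests respiration and dispersal needs active cells. However, 6% azide is also about 0.92 M sodium salt, which could contribute to both the lost signal and the blocked dispersal.

These effects hold for 24-hour *S.* Typhimurium 14028lux biofilms in 96-well plates, in 1:20 tryptic soy broth at 30°C. The dose for planktonic cells or other strains, media, surfaces and biofilm ages isn't established. Preservative doses remain right for preventing growth in stored reagents, but for biofilms, titrate and include a removal control. Concentrated azide is highly toxic, so keep it away from acids and drains.

1. Titrate azide across 0.5–10% alongside azide-free medium, reading luminescence every 15 minutes. Pretreat with the lowest dose and shortest time that fully suppress the signal.
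2. Add compound or vehicle, keeping azide in one set of wells and replacing it with azide-free medium in another. Measure biomass with crystal violet at 2 and 4 hours, relative to matched vehicle. Dispersal after removal shows that the block is reversible, though not necessarily that recovery is complete.
3. Run equimolar sodium chloride through both readouts, using 5.4% to match 6% azide. Add viable counts to check survival.

Whether lower azide doses block dispersal isn't established, so use one only if it both silences your biofilm and reversibly blocks dispersal by a compound known to need active cells. If you need about 6% and matched salt has no effect, use 6% for 2 hours and keep it present during treatment. If salt mimics azide, switch to a low-salt method of arrest before concluding that your compound needs active cells.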